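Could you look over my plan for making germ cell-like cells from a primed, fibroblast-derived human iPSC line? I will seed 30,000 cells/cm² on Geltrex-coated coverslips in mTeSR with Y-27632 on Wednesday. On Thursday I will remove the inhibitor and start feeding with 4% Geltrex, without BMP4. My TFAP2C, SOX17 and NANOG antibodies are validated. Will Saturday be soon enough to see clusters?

Saturday is fine, provided you start the Geltrex on Wednesday, about two hours after seeding. Waiting until Thursday changes cell fate, leaving epiblast-like or amniotic cysts without germ cell-like cells.

Mix 4% Geltrex into cold mTeSR, include 10 µM Y-27632 to protect the newly plated cells, and exchange the medium gently. Remove the inhibitor 24 hours after seeding and keep supplying fresh Geltrex daily. Expect a few percent triple-positive cells beside amnion-like cells. The ideal interval is uncertain, so try 2, 12 and 24 hours on spare coverslips.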